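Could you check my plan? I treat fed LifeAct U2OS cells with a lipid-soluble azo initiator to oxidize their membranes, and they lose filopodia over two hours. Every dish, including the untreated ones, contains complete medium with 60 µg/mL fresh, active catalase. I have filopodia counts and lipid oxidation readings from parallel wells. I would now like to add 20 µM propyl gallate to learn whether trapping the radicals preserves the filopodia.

The usual test is to add the antioxidant and look for protection, and its weakness is that propyl gallate can supply an oxidant too. In starved U2OS cells it increases filopodia, probably by converting external superoxide into the real signal, H₂O₂. That complication requires H₂O₂ to persist in the medium. All your dishes contain catalase, which destroys that pool, so your plan is sound.

1. Prepare cells with and without initiator, each with propyl gallate or matched ethanol. Keep the medium as it is.
2. After two hours, score filopodia number and length separately, with the dishes coded.
3. Read lipid oxidation in the parallel wells to confirm that this dose traps radicals.
4. For each independent experiment, use mean counts to calculate protection as (initiator with gallate − initiator alone) / (vehicle alone − initiator alone).

If propyl gallate lowers lipid oxidation and preserves filopodia without changing the control cells, you can read that in the ordinary way, as support for radical-driven loss. If oxidation stays high, titrate the antioxidant before drawing a conclusion.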